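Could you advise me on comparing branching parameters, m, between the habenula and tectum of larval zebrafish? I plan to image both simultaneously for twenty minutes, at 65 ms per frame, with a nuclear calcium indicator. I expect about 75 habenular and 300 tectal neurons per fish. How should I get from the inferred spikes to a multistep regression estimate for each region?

Changes in arousal between sessions needn't concern you, because you will record both regions at once.

I would look instead at the unequal samples. A measurement that depends partly on some side property will separate any two groups that differ in it. Microscopists meet this with a hovering pipette whose gap varies with surface charge: a difference in charge gets reported as extra thickness.

For you, the side property is neuron count, and the habenula stands to look further from criticality than it is. Despite its reputation, multistep regression underestimates m when a fixed subset's spikes are added up within slow frames. The error becomes severe below roughly 100 neurons, though that figure comes from one model.

Try to capture more habenular cells. For each region, draw random subsets of increasing size, sum their spikes per frame and refit over a common lag range. With region labels hidden, choose one count where the curves settle, provisionally 125 or more, and average repeated draws. Don't just cut both regions to 75, since the bias also varies with the true m.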